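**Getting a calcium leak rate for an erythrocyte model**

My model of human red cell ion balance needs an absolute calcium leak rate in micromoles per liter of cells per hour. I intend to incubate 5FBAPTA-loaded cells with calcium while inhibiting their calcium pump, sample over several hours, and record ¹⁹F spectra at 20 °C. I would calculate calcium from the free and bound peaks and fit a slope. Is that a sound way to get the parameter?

**Best answer:** Once calcium enters human red cells, 5FBAPTA can give three peaks. Besides free chelator (F, 0 ppm) and the familiar complex (B, 5.9 ppm), there is a broad one (P, 7.3 ppm), which may reflect complex associating with hemoglobin. It is detectable at 37 °C but not at your planned temperature. Dropping it from warm lysate spectra removes about a third of the calcium-dependent signal, and that choice carries through to your slope.

Wash each timed aliquot in calcium-free saline, lyse it by freeze-thawing, and record at 37 °C with complete relaxation. Check that the baseline routine leaves P intact. Determine total chelator with a known addition of its potassium salt, then calculate:

chelated calcium = total chelator × (B + P)/(F + B + P).

Divide by the original cell volume, and handle controls identically. Avoid multiplying cool-cell results by 1.5, as the lysate proportions need not carry over.

The three-peak rate isn't automatically the more accurate one, so keep the two-peak rate for a sensitivity check. Enter the initial three-peak slope as your model's leak parameter.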